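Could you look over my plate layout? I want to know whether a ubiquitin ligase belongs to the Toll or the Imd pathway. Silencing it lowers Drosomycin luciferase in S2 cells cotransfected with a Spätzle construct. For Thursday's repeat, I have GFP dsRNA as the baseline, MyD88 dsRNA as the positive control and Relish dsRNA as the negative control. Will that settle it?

Your signal comes from a promoter that, in Spätzle-stimulated S2 cells, needs Relish as well as Dorsal. Expect Relish dsRNA to remove most induction even without upstream Imd signalling, which makes it an invalid negative control.

Replace it with Imd or Kenny dsRNA, and confirm that this suppresses an Attacin A reporter stimulated with heat-killed E. coli. If it spares your Spätzle response while MyD88 dsRNA blocks it, your ligase is affecting a Toll response. Results differ between labs, so first test all these knockdowns, including Relish and Dorsal, in your stock.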